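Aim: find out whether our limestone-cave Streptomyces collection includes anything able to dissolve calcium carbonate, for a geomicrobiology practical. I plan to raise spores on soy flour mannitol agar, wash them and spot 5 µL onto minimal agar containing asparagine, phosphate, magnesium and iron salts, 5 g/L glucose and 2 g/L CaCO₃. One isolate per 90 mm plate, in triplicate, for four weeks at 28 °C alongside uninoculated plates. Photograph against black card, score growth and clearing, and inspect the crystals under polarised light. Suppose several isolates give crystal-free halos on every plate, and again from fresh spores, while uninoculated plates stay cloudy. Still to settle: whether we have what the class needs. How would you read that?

What matters is whether a halo could appear without carbonate dissolving. Chalk can settle unevenly during pouring, but that would not produce clear zones centred on particular isolates on every plate and again from fresh spores. A change in the agar's transparency could mislead a photograph, but calcite is strongly birefringent, so its disappearance under polarised light is good evidence that the mineral has gone.

The medium might attack the carbonate over four weeks, or phosphate might convert some of it to calcium phosphate. However, the uninoculated plates share that chemistry and stay cloudy, and calcium phosphate would itself be an insoluble deposit. Washing the spores makes acid carried over from the soy flour medium an implausible cause, especially in 5 µL, and having one isolate per plate excludes effects from neighbouring colonies.

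Glucose probably encourages organic acid release, and 5 g/L is far richer than most cave surfaces. That would matter if you were claiming that these organisms erode limestone in the cave. You are asking whether they can dissolve calcium carbonate, and dissolution by acid made from glucose is a real example of that. Asparagine breakdown can release ammonia and favour reprecipitation, while oxalate could replace carbonate with other crystals. Either could hide activity in an isolate scored as negative, but neither would create a crystal-free halo.

I would read this result as showing that several of your isolates dissolve calcium carbonate on this medium, and that you have what the class needs. I am confident in that reading, since the risk of an artefact surviving the controls, microscopy and fresh-spore repeat is small. Go ahead as planned, and use the isolates with the clearest halos under the same conditions for the practical.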